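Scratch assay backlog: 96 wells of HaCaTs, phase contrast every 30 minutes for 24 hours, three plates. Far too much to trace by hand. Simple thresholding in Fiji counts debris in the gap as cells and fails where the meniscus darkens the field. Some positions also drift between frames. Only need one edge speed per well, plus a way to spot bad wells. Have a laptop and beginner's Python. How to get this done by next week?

Segment by texture instead of brightness, and calculate speed from gap area, which tolerates modest drift. A laptop can handle your roughly 14,000 frames with scikit-image, one well at a time.

1. Choose six test wells, including ugly ones, and downsample to about 700 pixels wide.
2. Divide each frame by a heavily blurred copy (sigma around 50 pixels) to remove meniscus shading.
3. Calculate local standard deviation in an 11 to 15 pixel window. Set an Otsu threshold from each well's first frame and keep it fixed.
4. Keep the largest smooth region and fill its holes, which removes debris.
5. Divide area by scratch length to get width in micrometres. Fit width against time from about hour 2 until the edges first touch. Edge speed is half the slope's magnitude.
6. Flag wells with R squared below 0.9, width jumps above 10% of the starting value, unusual starting widths or an edge leaving the field.
7. Save each curve beside three outlined frames, skim them all, and check ten wells by hand.

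Only register wells with large drift along the scratch. If the script isn't working after two days, try Fiji's Wound Healing Size Tool, which also uses variance. For stubborn wells, tracing four frames before closure gives a usable slope.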